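This method prepares isolated BeHAPe cells, a human eHAP line edited to remove the sodium-channel β/MPZ family, for whole-cell patch clamp. The usual step of resuspending cells in fresh medium makes their membranes bleb, leaving them unusable for recording. In conditioned medium they stay smooth. Blebs can make gigaohm seals difficult, and even careful preparation only partly relieves the line's problems, so plan for low-throughput work.

Fresh medium is a trigger, although which difference between the two media matters is unknown. Shear from pipetting is probably a second trigger. The susceptibility itself probably comes from an off-target change acquired during engineering, rather than from the missing proteins. Blebbing can persist when β/MPZ subunits are re-expressed, so take the same precautions with transfected cells.

Start the conditioned medium more than a week ahead. Grow BeHAPe cells to confluence in a 100 mm dish in IMDM with 10% fetal calf serum, then culture them for one more week. Collect the medium, pass it through a 0.22 µm filter and store it at 4 °C. Use it for washing, resuspending and replating the cells.

One way to handle the remaining steps is to lift diploid cells with Versene, an EDTA solution, 24 hours after transfection. After washing and resuspending them, immediately pass them through a 10 µm nylon mesh, whose pores are about one cell wide. Finish dispersing them with a little gentle pipetting and plate them as single cells on 35 mm culture dishes. Record 12–24 hours later, which is 36–48 hours after transfection. Cells can keep good morphology for 30 minutes in bath solution, so move one dish at a time and aim to finish within that period.

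Inspect the membranes before patching. If blebs persist in conditioned medium, split one culture between ordinary trituration and mesh with gentle pipetting, then score blebs blind and count gigaohm seals the next day. If both groups bleb heavily, try a new stock or another line.

This behavior is established for one BeHAPe clone. Parental eHAP cells can be patched without this blebbing, so the usual routine is a reasonable choice for them and for any line that already seals well. For related clones or other fragile lines, pipette gently as a cheap precaution, and compare fresh with conditioned medium on a split culture before rebuilding the schedule. For BeHAPe cells, use conditioned medium by default, from the first wash through replating.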